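Macrophages in the tissue between a mouse's airspaces express Tmem119 and Cx3cr1, two genes often taken to identify the brain's microglia. An injection meant to kill microglia on the basis of those genes therefore removes the lung cells as well.

The protein MPP8 is used to locate a silencing complex, HUSH, on chromosomes. Because it also binds there with other partners, its signal can overstate how much HUSH is present. Both identifiers select a wider group than intended.

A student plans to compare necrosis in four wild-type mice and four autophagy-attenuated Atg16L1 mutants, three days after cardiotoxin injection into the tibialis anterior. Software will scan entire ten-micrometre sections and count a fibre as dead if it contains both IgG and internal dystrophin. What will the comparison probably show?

A staining rule is being carried into altered tissue, where anything else that satisfies it will be added to the total.

| Identifier | Intended | Also included |
|---|---|---|
| Tmem119 with Cx3cr1 | Microglia | Lung macrophages |
| MPP8 | HUSH | MPP8 with other partners |
| IgG with internal dystrophin | Dead fibres | Leaky fibres |

The software will probably overstate mutant death, obscuring the size of any real increase. As with microglia, requiring two markers fails when the bystanders have both.

That these bystanders do is a particular finding, so far from one mouse line. Fibres over most of the injured mutant section can show both changes and apparently survive. The student should classify IgG-positive fibres as leaky when they have normal size and shape, peripheral nuclei and no surrounding infiltrate, and report leaky and necrotic percentages separately. A day 6 group then tests their fate: full-sized, IgG-negative fibres with peripheral nuclei would support survival, and small, centrally nucleated ones would indicate replacement.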